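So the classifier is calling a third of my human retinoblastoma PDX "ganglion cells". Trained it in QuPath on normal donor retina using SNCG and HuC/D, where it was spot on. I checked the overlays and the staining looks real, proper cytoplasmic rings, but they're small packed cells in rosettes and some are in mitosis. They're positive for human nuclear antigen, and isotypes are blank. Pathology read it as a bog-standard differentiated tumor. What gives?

They're almost certainly tumor cells expressing ganglion markers. Retinoblastoma usually arises from cone precursors but can express neuronal genes, including SNCG and HuC/D. Your classifier learned that those stains mean ganglion cell in normal retina, whereas rosettes and mitoses say tumor, as pathology did.

To confirm, co-stain one section for CRX, SNCG and RBPMS, with donor retina alongside. I'd expect CRX-positive nuclei inside those SNCG rings. RBPMS will probably be negative, but its specificity needs testing in your tumor. If that's ambiguous, add RXRG (which also labels some normal ganglion cells) and BRN3A, and check SNCG by RNA in situ hybridization, since blank isotypes don't prove specificity.

Then retrain on annotated PDX sections, including nuclear size, crowding and CRX. Require each ganglion call to be CRX-negative in the same cell, since another positive marker may label tumor too. Validate on a separate xenograft. Meanwhile, report that third as "SNCG/HuC/D-positive tumor cells".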